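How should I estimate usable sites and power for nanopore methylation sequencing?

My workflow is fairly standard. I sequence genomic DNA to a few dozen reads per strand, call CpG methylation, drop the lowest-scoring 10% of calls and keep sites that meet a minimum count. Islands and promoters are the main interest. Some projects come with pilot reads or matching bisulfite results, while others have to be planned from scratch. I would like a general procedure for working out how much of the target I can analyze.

The essential thing is to count losses within each genomic context. Thinning a Poisson or negative binomial distribution assumes that calls fail at random, and at around 36x with a five-call minimum it predicts under 1% extra dropout. In practice, failures gather at particular sites, and islands can lose about a tenth of their positions while average depth barely moves.

1. With no pilot, allow about 10% island dropout beyond normal coverage losses for an R10.4.1 Dorado and Remora workflow near that depth. This figure has narrow support, so remeasure for other models, chemistries or pooled strands.
2. With a pilot, set a single genome-wide confidence cutoff. Tabulate total calls N and passing calls V per site, treating strands as you will in the final analysis.
3. For minimum k, compute count(N ≥ k and V < k) divided by all sites in the context. Report N < k separately. Cover islands, GC-content bins, and CpG-rich and CpG-poor promoters, divided at an observed-to-expected CpG ratio of 0.6.
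4. Derive power from the actual distribution of V in your targets.
5. Flag retained sites where (N − V)/N exceeds the genome-wide discard fraction, here 0.10. Many cross that line by chance, but the group can be less reliable, so rerun the analysis without them.
6. If the losses matter, test a looser cutoff or a different caller, since added depth may recover little. Good results from another caller do not establish that switching off your filter is safe.

Where bisulfite results exist, examine lost, flagged and unflagged sites separately. Restricting the comparison to sites shared by all methods conceals the dropout. Unmethylated sites appear to be lost more often, which can inflate averages over what remains.

Fall back on random thinning only if the per-site failure counts look binomial.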